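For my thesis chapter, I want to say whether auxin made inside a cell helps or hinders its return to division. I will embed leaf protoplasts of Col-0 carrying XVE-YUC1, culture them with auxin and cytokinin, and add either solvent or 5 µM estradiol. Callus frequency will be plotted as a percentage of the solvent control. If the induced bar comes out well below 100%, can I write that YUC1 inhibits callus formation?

A bar like that comes from dividing one transgenic culture by another, so it can be low because the denominator is high. With these cells, that matters. XVE-YUC1 protoplasts form callus more often than wild type before any estradiol is added. They also beat wild type at 0.1 µM, but not at 1 or 5 µM. My plot would define an improved culture as 100% and show only the loss of its advantage. I could say that strong induction lowers callus within the line, but calling the gene inhibitory would miss the benefit.

The head start probably reflects a little auxin from leaky YUC1 expression, although the insertion site or another difference between the lines could produce it. Transgene-specific primers on the solvent cultures, followed by an independent line, would help me tell.

Either way, I need Col-0 in every condition. I will run both genotypes untreated, with solvent, and with 0.1, 1 and 5 µM estradiol, keeping DMSO at 0.1% in treated wells. On day 14, I will score callus and plot the two genotypes' actual frequencies side by side at each dose.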